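A collection step distorts a result whenever what it leaves behind differs from what it keeps.

Mouse intestine cultured overnight sheds its villi, the tiny projections of its lining, into the medium. These can carry the entire detectable response to a stimulus. Extract RNA only from the piece you lift out, and responsive tissue appears inert.

Hospital statistics can suffer likewise. Where emergency department deaths are billed as outpatient visits, inpatient files omit some of the most rapidly fatal heart attacks, and mortality looks too low. In both cases plenty of material remains, so nothing seems missing.

**Exercise**

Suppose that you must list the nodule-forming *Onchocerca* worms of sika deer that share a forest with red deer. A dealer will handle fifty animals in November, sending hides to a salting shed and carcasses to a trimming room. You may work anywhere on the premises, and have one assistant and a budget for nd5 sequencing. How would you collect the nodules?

**Solution**

Each animal becomes two objects, and the worms need not divide evenly between them. The convenient hide corresponds to the lifted intestine or the inpatient file. The carcass corresponds to the medium or the emergency records.

In red deer, *O. jakutensis* nodules leave with the hide, whereas *O. flexuosa* nodules mostly remain in the back-muscle fascia. Hides alone therefore cannot show that *O. flexuosa* is scarce. Sika may behave differently, but we should suspect that a list made in the shed would be incomplete.

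Work at the skinning station, ahead of trimming, and give each hide and carcass the same number. Search the inner hide, concentrating on the lower back and thighs, then the carcass fascia from shoulder blades to sacrum and over the thighs. Identify worms from both by morphology and sequence. Finally, tabulate species against surface, which should reveal whether skinning separates them in sika too.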